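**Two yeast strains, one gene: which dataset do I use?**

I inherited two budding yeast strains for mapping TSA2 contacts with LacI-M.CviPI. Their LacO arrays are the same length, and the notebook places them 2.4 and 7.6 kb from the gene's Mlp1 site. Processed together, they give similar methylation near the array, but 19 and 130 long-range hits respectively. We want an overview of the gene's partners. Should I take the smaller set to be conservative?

Use the 7.6 kb strain for the overview, once you've confirmed that no other Mlp1 site lies closer to its array. A gap of this size is what those positions would lead you to expect. Chromatin within roughly 3 kb of a pore anchor is thought to be held fairly still, whereas an array farther along can roam and leave lasting marks on many more regions. Choosing the smaller set would probably discard real contacts. Matching local signals only show that the enzyme works in both strains.

Rank the 130 by enrichment over your enzyme-only control and locate the 19 in that ranking. If they cluster at the top, present them as the likely closest partners. Label each set with its anchor distance, and don't pool the strains as replicates.

The mobility explanation hasn't been measured directly, and insertion context could contribute, so verify the extra hits. Delete both MLP1 and MLP2, which should remove pore-dependent distant signal while sparing local signal. Then test several pairs by targeted 3C, as Hi-C usually misses such contacts.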